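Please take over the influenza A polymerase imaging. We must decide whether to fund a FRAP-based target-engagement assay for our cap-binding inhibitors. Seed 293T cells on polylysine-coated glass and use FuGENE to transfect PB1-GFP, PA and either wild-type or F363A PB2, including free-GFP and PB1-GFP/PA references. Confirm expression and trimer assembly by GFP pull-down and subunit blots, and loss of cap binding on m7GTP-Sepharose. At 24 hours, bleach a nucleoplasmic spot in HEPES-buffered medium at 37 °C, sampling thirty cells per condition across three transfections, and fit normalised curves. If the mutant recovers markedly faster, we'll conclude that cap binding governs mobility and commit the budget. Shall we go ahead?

Recovery after bleaching reports how quickly GFP-tagged molecules move, which depends on their size and everything they bind. Unassembled PB1-GFP could make the mutant look fast, but your PB1-GFP/PA reference, pull-down and blots should expose a substantial assembly defect. Free GFP provides a check on the imaging, and HEPES at 37 °C is reasonable for short sessions. None of these worries me much.

The weak step is attributing faster recovery to cap binding. The trimer can also be slowed by association with host RNA polymerase II and other nuclear partners. F363A removes an aromatic residue from the cap pocket, and could also alter the domain's folding or the trimer's conformation, weakening those contacts. Such a mutant could assemble normally, fail to bind m7GTP-Sepharose and recover faster even if holding a cap contributed nothing to mobility. All your checks would pass.

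This alternative deserves weight because you supply no viral RNA. Promoter binding favours the conformation that snatches caps, so your wild-type trimer may spend little time bound to them. An inhibitor could then fill the pocket completely without changing recovery. The budget depends on whether occupancy by a drug produces a signal, and the mutant comparison never tests that.

I would run the experiment, but make funding depend on one added comparison. Treat wild-type trimer briefly with a known cell-active cap-binding inhibitor, such as pimodivir, across a concentration range against vehicle, with an inhibitor-resistant PB2 that still binds caps as the specificity control. Fund the assay if recovery shifts by a usable amount at concentrations consistent with cellular potency, and that shift is weakened in the resistant version. If only F363A moves faster, withhold the budget. I am unsure whether the drug will shift recovery, but confident that the mutant alone risks committing you to an assay that cannot see your compounds.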